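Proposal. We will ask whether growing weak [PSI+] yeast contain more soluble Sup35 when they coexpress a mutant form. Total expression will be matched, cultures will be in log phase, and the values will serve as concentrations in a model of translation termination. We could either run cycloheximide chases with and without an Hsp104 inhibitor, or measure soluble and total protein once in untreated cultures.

Review. A single look at one compartment often misleads, because its contents say little about the traffic through it. Mouse macrophages with less fat transporter on their surface when chilled can take up more fat, possibly by mobilising internal stores when warm. Likewise, aggregates continually capture Sup35 monomer, so extra release need not produce a rise during a chase.

That matters only if one wants to infer release. This model needs the standing amount, and whatever capture occurs is properly part of that amount. A chase would disturb the very quantity required.

Take the second option. Harvest replicate growing cultures, measure soluble Sup35 by gel entry after 2% SDS at 53°C, measure the total after boiling, and compare the strains directly.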